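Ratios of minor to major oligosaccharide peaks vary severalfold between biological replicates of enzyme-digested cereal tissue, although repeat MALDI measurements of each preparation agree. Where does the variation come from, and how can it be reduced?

The variation most likely arises in sample preparation, since repeat measurements only test the final step. Unequal digestion is the main suspect, because minor peaks are often intermediates that change quickly as the major end products accumulate. Differences in salts and soluble sugars also alter ionisation, while tissue composition and developmental stage add real variation.

To separate these, digest several aliquots of one pooled powder independently. If they disagree, mill finely, inactivate endogenous enzymes and remove sugars with hot 80% ethanol, then digest at a fixed enzyme dose per milligram until the ratios plateau. If they agree, tighten staging and dissection.

In either case, desalt, add about 1 mM sodium chloride, and use only unsaturated peaks well above noise. Differences that persist and are confirmed by HPAEC-PAD are probably biological.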